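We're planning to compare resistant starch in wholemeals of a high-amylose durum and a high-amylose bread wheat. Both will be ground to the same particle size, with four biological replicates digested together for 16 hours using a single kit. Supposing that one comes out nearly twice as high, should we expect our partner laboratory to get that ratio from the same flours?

Unequal grinding is the usual worry, but your matched particle sizes deal with that. I'm more interested in all your replicates sharing one reagent source. Whatever is unusual about a production batch recurs in every repeat and looks like solid biology. For example, one lot of the inhibitor antimycin A can reproducibly arrest heart-derived cells that tolerate other lots, for reasons unknown.

Your equivalent of that vial is the pancreatic α-amylase, so your error bars may overstate how well the ratio will travel. Its lot alone can change wholemeal readings twofold without appreciably affecting kit controls or purified starch. Since each flour shifts by its own factor, your partner might find near equality, or a wider gap.

Obtain a second α-amylase lot and test both flours with both lots over several runs, leaving the other reagents unchanged. Send your partner each ratio with its lot number, and claim a twofold advantage only if both show it.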